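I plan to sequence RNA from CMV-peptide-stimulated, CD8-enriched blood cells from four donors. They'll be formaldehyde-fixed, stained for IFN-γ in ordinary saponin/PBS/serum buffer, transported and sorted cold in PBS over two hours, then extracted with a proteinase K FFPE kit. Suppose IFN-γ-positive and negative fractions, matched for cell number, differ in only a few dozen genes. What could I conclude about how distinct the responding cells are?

A few dozen genes would suggest that responders barely differ from their neighbours, but that surprises me. Peptide-activated CD8 cells normally change hundreds to thousands of transcripts, so I have to ask whether the RNA survives.

Formaldehyde doesn't reliably protect it from RNases. Serum contains plenty, saponin lets them into the cells, and nothing in your buffer inhibits them. Digestion starts during staining and continues through transport and sorting, with cold only slowing it. The FFPE kit can release crosslinked RNA but cannot restore what has been lost. Both fractions suffer, yet that doesn't cancel out: two sparse, noisy libraries reveal only the largest differences, especially with four donors.

I would replace the serum with RNase-free BSA and include RNase inhibitor from permeabilisation through collection. Pilot that against an unfixed aliquot, comparing yield, fragment size and library complexity.

As planned, you couldn't conclude that the responders are only slightly distinct. The short list would most likely reflect degraded RNA and greatly understate the real difference.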